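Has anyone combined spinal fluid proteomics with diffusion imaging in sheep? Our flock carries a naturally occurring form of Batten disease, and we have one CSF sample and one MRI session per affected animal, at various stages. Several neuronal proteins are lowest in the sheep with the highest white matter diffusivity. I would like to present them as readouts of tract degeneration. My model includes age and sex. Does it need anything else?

Yes, it needs ventricular volume, corrected for skull size. As these brains shrink, the ventricles expand. That may lower concentrations simply through dilution, while fluid in tract voxels pushes diffusivity upward. You could see your pattern even if the proteins say nothing specific about tracts, and an anisotropy cutoff or a white matter volume covariate would not settle it.

Outline the ventricles and intracranial space on your structural images, fit ventricular volume ~ intracranial volume, and z-score the residuals. Add that score to your existing model without changing which sheep are included. Work through every protein and tract individually, as some may be far more sensitive than others. Show the slopes before and after with confidence intervals, plus the proportion lost, 1 − (after / before).

Where little is lost, you have an association independent of ventricle size. Where much is lost, say that you cannot disentangle it from enlargement. The adjustment may also be removing true disease signal. This reasoning comes from sparse human evidence, but normalizing to a reference protein would help you probe dilution in your flock.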